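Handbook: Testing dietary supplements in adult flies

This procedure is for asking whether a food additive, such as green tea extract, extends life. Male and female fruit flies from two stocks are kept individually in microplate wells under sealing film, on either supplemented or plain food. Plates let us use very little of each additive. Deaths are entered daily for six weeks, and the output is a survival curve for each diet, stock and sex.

The schedule matters most. Weekly replacement looks adequate because one fly eats so little, but water condenses inside sealed wells and appears to kill flies accidentally. A susceptible stock may die before any dietary benefit can show.

1. Book a plate change every 2–3 days for all diets. This improves survival in stocks that do badly on weekly changes. Six weeks takes about seventeen transfers, so test fewer additives if time is short.
2. Pour about 170 µL of food per well in 96-well plates. Do not move to 48 or 24 wells to guard against drying. Bigger wells do not rescue survival and may lower it in old flies.
3. Seal only when the food is cool and its surface is dry, because warm food sheds moisture onto the film.
4. Cut a cross above each well and aspirate each fly through it into the matching position on the new plate. This preserves identity and avoids repeated anesthesia.
5. Run circulating fans and light the shelves evenly, since temperature differences could encourage droplets.
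6. Log droplets at every change, along with any wet or stuck bodies. For each day since transfer, divide deaths by the flies alive at the start of that day. A rate that repeatedly climbs and then drops on fresh plates points to the housing.
7. Before adopting a longer interval, run weekly and 2–3 day changes on replicate plates beside ordinary vials, for every stock and sex. Continue for all six weeks, because trouble may emerge only in older flies. Give every group the interval that the most sensitive one needs.

Support for this schedule is limited to males of a few strains, and condensation has not been isolated as the cause. Frequent changes may not restore full lifespan, so use the vials to judge what shortfall remains.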